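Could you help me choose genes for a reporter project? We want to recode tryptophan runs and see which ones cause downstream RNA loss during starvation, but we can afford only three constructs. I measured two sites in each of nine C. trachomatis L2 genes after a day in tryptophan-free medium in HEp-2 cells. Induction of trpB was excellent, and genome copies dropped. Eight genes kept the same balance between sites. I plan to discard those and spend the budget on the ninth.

A shortlist drawn now could discard the very genes you want. Medium withdrawal can give about 100-fold trpRBA induction and persistence yet miss polarity even in ytgCR, which responds to indolmycin or interferon-gamma. Your eight genes are negative only under medium-only limitation. Rescreen before ordering anything.

1. Make the shortage harsher. Inhibit tryptophanyl-tRNA charging with 120 µM indolmycin, leaving competing tryptophan out of the medium. Try 8 to 28 hours after infection, adjusting this HeLa schedule as needed. Run complete medium and tryptophan-free vehicle cultures in parallel.
2. Deplete host tryptophan independently with interferon-gamma. Begin at 0.5 ng/mL and optimize dose and timing in your HEp-2 stock.
3. Accept a treatment only if ytgD:ytgA decreases against complete medium. A fivefold or larger gap between those genes is normal without starvation. Retain indolmycin whatever the other arms do, since this operon response cannot promise an effect within a gene.
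4. Check that each candidate's amplicons bracket its run and amplify at 95–105% efficiency. Calculate 2^(Ct5′ − Ct3′), then divide by the complete-medium value.
5. Assay equally spaced sites in tryptophan-free groEL_1 and in ompA, which has scattered tryptophans. Use the briefest exposure that passes step 3, as longer ones may polarize ompA.
6. If Rho matters to your project, give parallel wells 25 µg/mL bicyclomycin four hours before harvest. Recovery of ytgD:ytgA confirms activity, but keep candidates that fail to recover, because termination is still possible.

Spend your budget on genes whose ratios fall reproducibly under both harsh treatments while the specificity controls hold steady. Some may remain negative, since a tryptophan run is no guarantee. The evidence that treatments differ is slim and concerns one gene, so your vehicle arm will show whether it extends to yours. Recoding can then test the codons' role, although these ratios will not distinguish termination from decay.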